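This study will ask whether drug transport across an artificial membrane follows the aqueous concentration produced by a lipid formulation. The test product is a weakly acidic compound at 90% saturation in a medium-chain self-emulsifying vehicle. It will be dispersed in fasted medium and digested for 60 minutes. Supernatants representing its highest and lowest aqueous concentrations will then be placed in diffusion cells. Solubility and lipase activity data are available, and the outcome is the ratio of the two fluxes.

**Rationale.** The flux comparison depends chiefly on collecting donors that really span the range. Drug in finely dispersed droplets remains in the supernatant, so the concentration can peak before digestion. It can then plunge as dense oil and precipitate form, and partly rebound. An endpoint donor could resemble the undigested donor, leaving too little contrast to answer the question.

**Collection times.** The high donor will be drawn at the end of dispersion, immediately before enzyme addition. The low donor will be drawn at 5 minutes of digestion unless a pilot places the minimum elsewhere.

**Pilot.** Because the supporting evidence covers a single acid and its salts, we will first profile our own product at the study loading and enzyme activity. Samples will cover dispersion and 2, 5, 10, 15, 30 and 60 minutes of digestion. Separation of oil before enzyme addition will prompt a review of the high time as well.

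**Processing.** Lipase will be inhibited at the moment of collection. Both donors will be centrifuged for 15 minutes at 37 °C and 9,800 g. Supernatant will be withdrawn clear of the oil overlying the pellet, since carryover would inflate the low value.

**Calculation.** Supernatant and whole sample will both be assayed. We will report absolute concentrations and 100 × supernatant concentration / whole-sample concentration, accounting for enzyme and titrant volumes.

**Acceptance.** Transport experiments will proceed only when the high donor is close to the total and the low donor is substantially below it. Failure will trigger a new time course. Exchanging donor labels is not an acceptable remedy, as neither sample may be an extreme.

**Interpretation.** The high-to-low flux ratio will be set against the measured concentration ratio. The two need not agree, because the aqueous measurement includes drug held in micelles and droplets as well as free drug.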